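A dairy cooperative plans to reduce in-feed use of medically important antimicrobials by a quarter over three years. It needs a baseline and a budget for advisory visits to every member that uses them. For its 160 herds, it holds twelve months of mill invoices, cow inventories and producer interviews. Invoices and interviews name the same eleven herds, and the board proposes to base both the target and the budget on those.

The right baseline follows from how a purchase becomes a record. A drug supplied by a mill generates a mill invoice. A premix supplied by a veterinarian generates a clinic sale instead. Either reaches an interview only if the producer remembers it and regards it as medicated feed, which brief outbreak treatments may not satisfy.

Let M be the number of herds buying through mills and V the number buying only from veterinarians. Together these routes supply M + V herds. Invoices find M. If clinic purchases go unmentioned, interviews also find M, however large V is. Agreement therefore establishes only that there are at least eleven.

V can be about as large as M. Evidence for that ratio is sparse, so V has to be measured, which leads to these steps.

1. Since clinics record the missing route, obtain sales and prescriptions from every member's practices, including handwritten and earlier, still valid prescriptions. Ask producers about outbreak products added to feed or milk.

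2. Since prescribing is not buying, assign each prescription to a mill delivery, a veterinary sale or, after checking both, no purchase.

3. Since deliveries can lack prescriptions, match in reverse as well. Count each herd with any purchase or reported use once, keeping unfilled prescriptions apart.

4. Since mass is quantity times concentration, grams of drug = feed kg × mg/kg ÷ 1000. Unstated feed quantity is animals × treatment days × daily intake. Assume 2% of body weight for total dry matter, 2 kg for calf feed, or 15 g of replacer powder per kg of body weight. Prorate to the baseline year and divide by cow-years.

5. Since input errors multiply through, distinguish treatment days from prescription validity, and animals present from animals raised annually. Have producers fill gaps.

6. Since ionophores dominate totals, calculate Lin's concordance and draw Bland–Altman plots separately for medically important drugs.

Set the budget and target from this reconciled baseline, recognising that purchases do not prove administration. Otherwise, some users will get no visit, and a switch from mill to clinic could pass for a reduction.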